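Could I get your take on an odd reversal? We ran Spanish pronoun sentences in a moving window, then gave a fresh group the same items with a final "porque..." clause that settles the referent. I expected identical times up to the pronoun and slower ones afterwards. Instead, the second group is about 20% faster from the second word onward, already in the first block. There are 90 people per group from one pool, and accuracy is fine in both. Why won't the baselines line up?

The extra length is the likeliest cause. In a moving window, lengthening sentences can speed up even the unchanged early words. The reason is uncertain, but the masks reveal sentence length before the first press, and people may move faster when they see more to get through. They may also learn that the ending resolves the pronoun and stop working at it, but a gap at word two in the first block favors length.

Three checks should separate the possibilities:

1. Compare any identical practice trials seen before the first long item. A gap there means a sample or setup difference, so check devices, instructions and recruitment times. Chance alone is unlikely to give 20% with 90 per group.

2. Look at the first few experimental trials individually. An immediate gap supports visible length, whereas a growing one suggests learning to wait for "porque", which could happen within a block.

3. Compare unchanged fillers. If they match, readers are responding to each sentence's length. If they are faster too, the pace has shifted across the session.

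For the next run, mix both versions within participants and give the unresolved items an equally long "porque" clause that leaves the referent open. If that is hard to write, try centered word-by-word presentation, which hides length, and check in a pilot that the early words line up.

For the existing data, analyze log times with a group by region interaction, treating it cautiously because length is confounded with resolving the referent and faster readers can show effects later.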